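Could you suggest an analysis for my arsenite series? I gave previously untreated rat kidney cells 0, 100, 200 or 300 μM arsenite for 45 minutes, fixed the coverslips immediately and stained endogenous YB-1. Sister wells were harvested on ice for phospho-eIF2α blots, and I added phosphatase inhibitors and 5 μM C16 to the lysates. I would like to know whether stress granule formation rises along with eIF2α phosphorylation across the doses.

The natural first move is to plot granule signal against eIF2α phosphorylation, and that is right here.

C16 complicates this comparison when living cells receive it. An hour of pretreatment at 5 μM can largely eliminate granules without lowering phosphorylation, even though arsenite works mainly through HRI. Like actinomycin D or a recent arsenite stress, it shifts HuR and TIA-1 into the cytoplasm, so those experiments need a nuclear-to-cytoplasmic HuR measurement. Your C16 went only into lysates, and the imaged cells had no pretreatment, so you can proceed normally.

Outline the YB-1 granules using the same settings at every dose. For each cell, multiply total granule area by the difference between mean granule intensity and surrounding cytoplasmic intensity. Include cells without granules as zeros, and average within each independent experiment. On the blots, divide phosphorylated by total eIF2α, using unsaturated exposures. Plot both measures against arsenite dose and then against each other, showing the spread between experiments. If they rise together, report that association.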